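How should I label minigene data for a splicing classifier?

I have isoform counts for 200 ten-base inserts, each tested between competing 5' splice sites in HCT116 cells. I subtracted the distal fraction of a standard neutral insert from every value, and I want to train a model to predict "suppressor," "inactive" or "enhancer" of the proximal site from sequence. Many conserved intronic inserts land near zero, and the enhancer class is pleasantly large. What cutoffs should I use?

Check your zero before choosing cutoffs. Standard inserts may have been vetted only for exonic motifs and can harbor intronic elements that suppress the proximal site. Subtracting such a value shifts all 200 scores, turning suppressors into "inactive" and inert inserts into "enhancers." Cross-validation won't expose this, because the held-out labels share the error.

Rebuild the reference from six to nine unrelated ten-base sequences, transfected in triplicate beside your standard. Scan each, with its junctions, against full families of conserved intronic motifs plus exonic enhancers and silencers. You need several because scans overlook some activity. Your library's median is no substitute, since many of its members may be suppressors.

Compute distal / (distal + proximal). Document and reclassify controls whose motif match agrees with their shift, and display any unexplained outliers. Label inserts against the remaining average (t test, p < 0.01), treating effects within the controls' spread as uncertain. Suppressors that also beat the most suppressive retained control are your safest training examples. The labels apply to this reporter and cell line.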